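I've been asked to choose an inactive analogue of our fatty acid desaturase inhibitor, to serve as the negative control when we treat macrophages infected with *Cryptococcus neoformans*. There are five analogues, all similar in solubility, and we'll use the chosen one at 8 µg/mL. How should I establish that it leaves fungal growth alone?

I'll be certifying inactivity in one setting and relying on it in another. If the first is less demanding, an effect may simply be waiting for its trigger. Hamsters are like that: with abundant food they can spend months in the cold without hibernating, whereas shortage brings it on.

Standard susceptibility plates sit in air, but our macrophages will sit in 5% CO2, as in tissue. That could be my food shortage. An analogue might pass as inert, then inhibit the fungus in the real experiment, and we'd wrongly blame off-target effects.

Inhibitors of unsaturated fatty acid synthesis can look inactive against this species in air yet work in CO2, probably through membrane remodelling. That rests mainly on one compound, so I'll measure each analogue. I'll titrate all five and the parent on paired plates, in air and 5% CO2, both at 35°C for 72 hours, with solvent controls in each. I'll choose one that leaves growth intact well above 8 µg/mL in both atmospheres.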